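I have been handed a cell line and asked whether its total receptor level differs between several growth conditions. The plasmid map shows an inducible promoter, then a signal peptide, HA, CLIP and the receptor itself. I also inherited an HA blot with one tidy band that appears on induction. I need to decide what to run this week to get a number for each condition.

I need an antibody that sees every form. That tidy band could be just immature receptor, since anti-HA can overlook the mature, N-glycosylated majority even after denaturation. So I'll probe with anti-SNAP/CLIP, including parental cells and a culture induced in about 6 µM tunicamycin. The slower receptor band that tunicamycin replaces is mature, and the faster one is immature. After subtracting background, my number is (mature + immature) / loading signal. Evidence for this blind spot is narrow, so I'll try both antibodies on the same lysates to see whether ours has it.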